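Picture an electron microscope grid strewn with amyloid fibrils, taken from a sample that a fluorescent dye declares nearly free of them. This can happen when the peptide assembles with an amphipol polymer, which possibly coats the places where the dye lodges. Trust the dye, and you announce an inhibitor.

Now picture cells carrying the receptor Siglec-1, which clings to neighbouring sugars. One excellent antibody misses some receptors until an enzyme clips those sugars off, whereupon the cells seem to have made more. Another antibody sees little change. Dye and antibody alike count only the places where they can bind.

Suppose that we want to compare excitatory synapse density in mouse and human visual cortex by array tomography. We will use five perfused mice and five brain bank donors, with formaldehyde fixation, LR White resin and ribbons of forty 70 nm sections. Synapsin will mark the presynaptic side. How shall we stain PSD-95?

Notice that our samples reach the fixative by different routes, and that a binding site may stay available along one route but not the other. PSD-95 is our fibril, the monoclonal is our dye, and the hours after death may supply the interference. We could end up announcing that humans have remarkably few synapses. Masking is only a conjecture here, however, and we know of no enzyme that undoes the problem. What we can borrow is the second antibody.

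You couldn't deduce which one, so write this down. The standard clone, K28/43, stains mouse and surgical human cortex well, but yields almost nothing specific in identically processed autopsy cortex. Its siblings K28/77, K28/74 and K28/37 work in all three. Screen them, starting with K28/77, on our mouse blocks and several donors. Require puncta that lie beside synapsin and span at least two sections. Use one clone for both species, and repeat any density difference with another before interpreting it.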